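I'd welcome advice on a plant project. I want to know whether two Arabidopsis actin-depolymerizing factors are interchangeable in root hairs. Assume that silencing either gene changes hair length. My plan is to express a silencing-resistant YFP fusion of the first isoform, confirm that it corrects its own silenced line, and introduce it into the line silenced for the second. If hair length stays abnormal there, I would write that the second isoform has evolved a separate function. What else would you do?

I would transform with an untagged version of the first isoform at the same time. In cultured mammalian cells, ADF joined to a larger fluorescent protein can repair its own depletion while failing to cover for a paralog that plain ADF covers for. Whether that comes from the tag or from unequal expression is unsettled. It may not happen in root hairs, but correcting one silenced line cannot tell you that your fusion is fit for a second job, and finding out late would cost you generations of plants.

First, build the untagged, silencing-resistant construct with the same promoter and terminator as the fusion. Put each into both silenced backgrounds, and keep several independent lines, because expression varies between insertions.

Next, grow them with control seedlings, unrescued silenced seedlings, and seedlings in which a resistant copy of the second isoform replaces itself. Measure hair length under identical conditions. If you also score hair shape, or try the reverse swap, give each its own verdict.

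Then blot root extracts with an antibody against the first isoform, checking that it distinguishes this protein from its relatives. YFP brightness cannot compare the two constructs.

Finally, read the outcome. Rescue by the fusion shows that it substitutes at that dose. Rescue by the untagged protein alone also defeats the claim of a separate function in hair length, although it need not mean the isoforms cover for each other at native levels. In that case, carry on with the untagged lines, and compare lines with similar protein levels before faulting YFP.

Write that the second isoform has a distinct role only if it rescues and the untagged first isoform does not, despite adequate expression and correction of its own line. If you cannot make the untagged lines, write only that the YFP fusion did not substitute.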